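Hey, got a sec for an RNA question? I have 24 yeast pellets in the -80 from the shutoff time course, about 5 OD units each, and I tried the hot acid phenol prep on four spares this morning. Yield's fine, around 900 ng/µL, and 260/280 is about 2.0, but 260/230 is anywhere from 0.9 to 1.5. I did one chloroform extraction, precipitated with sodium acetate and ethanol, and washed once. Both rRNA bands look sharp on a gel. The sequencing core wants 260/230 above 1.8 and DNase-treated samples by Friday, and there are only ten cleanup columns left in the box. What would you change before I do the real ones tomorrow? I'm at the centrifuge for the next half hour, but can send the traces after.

I'd add a second chloroform extraction and a second ethanol wash. Your RNA sounds intact, and the low, variable 260/230 is most likely carryover of salt and a little phenol.

For tomorrow:

- Extract twice with an equal volume of chloroform, leaving the last 10 to 20% of the aqueous layer behind. You have yield to spare.
- Precipitate with 0.1 volume of 3 M sodium acetate, pH 5.2, and 2.5 volumes of ethanol for 30 to 60 minutes at -20 °C.
- Wash twice with 1 mL of 75% ethanol, dislodging the pellet each time. Respin briefly, pipette off the last drops and air dry for about five minutes.
- Work in two batches of 12, with time points spread across both so that batch doesn't track with time.

You don't need columns for the DNase step. Treat about 10 µg in 50 µL for 30 minutes at 37 °C, then bring it to 200 µL, extract with phenol/chloroform followed by chloroform twice, and precipitate and wash as above. A little glycogen makes the pellet easier to see. RNA cleanup beads at 1.8 volumes are quicker if you or the core have some. Avoid heat inactivation without EDTA, since magnesium in the buffer fragments hot RNA.

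Today, take the four spares through that DNase treatment and cleanup, because the final ratio is the one that counts. On your traces, a peak shifted toward 270 nm means phenol, while a normal 260 peak with high absorbance at 230 suggests salt or carbohydrate. If the spares still fall short, try precipitating with 2.5 M lithium chloride (final), which leaves most carbohydrate behind. It also loses small RNAs, so skip it if you need those.

Use the same cleanup for all 24, as putting only some through columns could bias the time course. If the spares only pass after a column, borrow or order more today.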